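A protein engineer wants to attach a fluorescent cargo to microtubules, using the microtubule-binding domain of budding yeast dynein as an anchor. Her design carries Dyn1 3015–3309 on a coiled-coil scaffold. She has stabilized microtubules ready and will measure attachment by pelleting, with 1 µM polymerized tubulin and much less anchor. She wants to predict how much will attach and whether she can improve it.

At equilibrium, bound/free = T/Kd, where T is excess polymerized tubulin. Hence fraction bound = Bmax × T/(Kd + T), with plateau Bmax.

Stalk helix register sets Kd. Her boundaries give weak, 89:82 behavior, implying roughly one-tenth of maximal binding. Half-maximal binding requires a Kd near 1 µM.

She should therefore graft Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, then titrate both designs, since the weaker affinity is poorly defined. Strong binding with the native stalk instead requires starting four residues later, using 3019–3309 with a K3077C/A3250C disulfide in non-reducing buffer.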